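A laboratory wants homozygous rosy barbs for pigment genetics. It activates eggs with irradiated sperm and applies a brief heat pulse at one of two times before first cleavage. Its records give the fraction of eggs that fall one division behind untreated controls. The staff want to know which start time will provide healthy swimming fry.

To become a healthy fry, an egg heated at time t must pass three successive tests. Let S(t) be the fraction stalling cleanly, N(t) the fraction of those developing normally, and B(t) the fraction of those inflating swim bladders. It follows that:

Yield per treated egg = S(t) × N(t) × B(t).

Ranking times by S alone assumes that N × B stays constant. In zebrafish it does not. Heat can double the genome at several stages, but it is tolerated best during roughly two minutes between pronuclear fusion and first prophase, about 18 minutes after fertilization at 28 °C. Two widely spaced starts can miss so narrow a peak completely.

The procedure must therefore locate the stage and measure health directly. Fix synchronized, unheated eggs every two minutes through the first cycle, and stain DNA and tubulins to find when fusion ends. Shock siblings from several clutches at two-minute steps around it, including both existing times. Compare N × B for health and the full product for output, then verify ploidy and maternal-only inheritance.

This window is untested in barbs, so the series must establish whether it exists and when.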